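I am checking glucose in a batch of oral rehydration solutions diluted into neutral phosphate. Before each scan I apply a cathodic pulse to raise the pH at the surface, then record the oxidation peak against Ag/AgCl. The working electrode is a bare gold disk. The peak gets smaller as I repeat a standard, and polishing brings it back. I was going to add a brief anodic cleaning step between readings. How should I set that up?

Go ahead with anodic cleaning. Positive holds are a concern on electrodes where platinum makes hydroxide and nickel oxidizes the glucose, because oxidized nickel seems to retain gluconate. Those call for a mild hold near −0.2 V. Your disk is bare gold, so gold itself oxidizes the glucose, and forming and then stripping its oxide is the established way to clear it.

1. Record a voltammogram in blank buffer under your measurement conditions to locate gold oxide formation and reduction. Their positions depend on local pH.
2. After each reading, step into the oxide region for a few hundred milliseconds.
3. Step negative of the oxide reduction peak to restore the metal.
4. Change the solution and run your usual pulse and scan.
5. Repeat your highest standard, adjusting the cleaning time until the peak is steady, and then check a blank and a spiked sample.

Use the mildest anodic step that works, and match the chloride in standards and samples. Chloride suppresses the glucose response and promotes gold dissolution at high potentials.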